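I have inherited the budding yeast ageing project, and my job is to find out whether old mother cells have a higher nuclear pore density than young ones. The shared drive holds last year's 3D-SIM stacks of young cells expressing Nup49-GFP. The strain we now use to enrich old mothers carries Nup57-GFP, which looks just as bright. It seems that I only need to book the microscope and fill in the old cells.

The tagged nucleoporin changes along with age here. In fission yeast, even equally bright subcomplex partners can give consistently different counts, so I could mistake a marker offset for ageing. I don't know its size in budding yeast. I'll establish a Nup57-GFP baseline over independent cultures of young cells, with Nup49-GFP alongside. For the ageing question, I'll use only Nup57-GFP, image young and old cells at the same cell cycle stage in every experiment, and divide each density by that experiment's young-cell mean. Last year's stacks cannot be my control.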